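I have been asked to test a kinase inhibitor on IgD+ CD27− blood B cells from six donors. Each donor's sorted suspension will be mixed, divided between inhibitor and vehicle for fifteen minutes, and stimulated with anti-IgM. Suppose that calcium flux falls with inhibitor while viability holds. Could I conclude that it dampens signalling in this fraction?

I am comparing cells classified by a few markers, which can conceal a mixture. This nominally naïve gate may include memory cells, although reports are mixed and fluorescence sorts look cleaner than computational gates. Between patients and controls, unequal memory content could imitate a signalling defect, and I would check receptor mutations, since restaining cannot verify identity.

That error needs the two arms to start with different mixtures. Mine come from one tube, so any memory cells are shared equally, and fifteen minutes without cell loss will not change the proportions.

I can therefore attribute the fall to the inhibitor. I will use the conventional gates, analyse the results as donor pairs, and report reduced signalling in IgD+ CD27− B cells.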